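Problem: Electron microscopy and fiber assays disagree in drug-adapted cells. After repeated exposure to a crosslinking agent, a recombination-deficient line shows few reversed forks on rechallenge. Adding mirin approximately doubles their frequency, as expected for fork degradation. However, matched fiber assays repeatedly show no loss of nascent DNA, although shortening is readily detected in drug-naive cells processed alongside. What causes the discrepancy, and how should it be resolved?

Most likely, adapted cells form few reversed forks because they favor PRIMPOL repriming. Mirin also suppresses detectable gaps behind forks and may redirect forks toward reversal, giving rescue without degradation. That redirection is unproven, so test formation independently.

1. Compare naive and pre-exposed cells after challenge by EM without mirin, including a complemented line. Reduced reversal where forks are protected, with more daughter-strand gaps, supports suppressed formation. Replicate well, since proficient cells may adapt less.
2. Run S1 nuclease fibers and deplete PRIMPOL, which should remove gaps and restore degradation in adapted deficient cells.
3. Limited resection could fall below the kilobases of loss that fibers detect. Longer, more fully duplex regressed arms with mirin in existing micrographs support it.
4. Check mirin's specificity with MRE11 depletion, and that the extra reversed forks require SMARCAL1, although neither separates protection from redirection.

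Mirin rescue alone should be reported as mirin-sensitive reversal frequency, without assigning a mechanism.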